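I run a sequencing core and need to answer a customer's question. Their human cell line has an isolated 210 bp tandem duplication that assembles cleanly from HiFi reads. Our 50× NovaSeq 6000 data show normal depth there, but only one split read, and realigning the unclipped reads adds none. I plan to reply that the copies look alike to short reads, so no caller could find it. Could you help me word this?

Hold that explanation. In human Illumina data, roughly three quarters of duplications lacking such support have distinguishable junctions, usually crossed by very few correct reads. Normal depth won't reveal this.

Align every read-length window across the verified HiFi allele's breakpoints to the reference, with and without the duplication, and calculate the fraction scoring better with it. Then map your reads to that allele and count error-free breakpoint crossings.

Below 0.3, recommend longer reads. At 0.5 or above with under five clean reads, recheck the allele, then write: "Your junction is distinguishable, but our data contain too few accurate reads across it."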